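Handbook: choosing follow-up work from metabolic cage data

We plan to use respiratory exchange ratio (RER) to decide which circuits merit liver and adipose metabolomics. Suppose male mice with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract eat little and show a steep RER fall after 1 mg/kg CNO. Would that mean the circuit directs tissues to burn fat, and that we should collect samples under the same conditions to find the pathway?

Most people would collect tissue at the dose giving the deepest RER fall. With these neurons, however, 1 mg/kg also lowers energy expenditure and body temperature, so tissue differences could reflect general suppression. Settle the dose before collecting anything.

1. Record expenditure and temperature alongside intake and RER after saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneal CNO. Inspect the early hours, since long averages can hide a dip.
2. Dose receptor-negative littermates identically. Similar suppression in them points to CNO, while suppression only in hM3Dq mice points to the circuit.
3. Find an effective dose that spares both measures, because effects surviving there do not require suppression. For males at 22 °C, expect this at 0.03 mg/kg, with a smaller but clear RER fall.
4. Add controls fed only what the activated mice eat, because reduced intake lowers RER by itself.
5. Collect tissues at the sparing dose. If no effective dose spares both measures, frame and report the project as a study of reduced feeding with metabolic suppression.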